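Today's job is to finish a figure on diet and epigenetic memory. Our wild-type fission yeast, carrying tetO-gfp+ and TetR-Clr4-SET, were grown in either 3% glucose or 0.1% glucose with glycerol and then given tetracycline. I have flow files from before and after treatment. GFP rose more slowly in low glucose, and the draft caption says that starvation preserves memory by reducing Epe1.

Curves like these arise from starting silencing, subsequent loss and cell division together. Low glucose lowers Epe1 and favors boundary spreading, yet it can weaken this reporter's initial silencing, while slow growth exaggerates persistence. That evidence is limited, so I will overlay our untreated histograms first. If they match, I can compare final over initial off fractions by doublings. If the low-glucose culture starts brighter, that ratio cannot equalize the starting chromatin. I will then rewrite the caption to report weaker initial silencing and leave the memory question open.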